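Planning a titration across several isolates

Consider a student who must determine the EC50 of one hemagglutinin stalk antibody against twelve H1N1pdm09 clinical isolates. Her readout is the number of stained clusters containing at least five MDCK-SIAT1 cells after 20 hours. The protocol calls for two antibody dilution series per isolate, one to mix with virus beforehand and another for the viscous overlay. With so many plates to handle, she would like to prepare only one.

She should keep the overlay series. Preincubation seems the natural choice for a fusion blocker, but antibody arriving after entry can still prevent an infected cell from becoming a countable cluster. Leaving it out of the overlay can raise the EC50 by around an order of magnitude, whereas skipping preincubation may change little.

She should therefore adsorb virus alone for one hour, then substitute overlay containing antibody at full strength. Because this is not established for stalk antibodies generally, she should first verify in triplicate that it reproduces the complete protocol's EC50.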